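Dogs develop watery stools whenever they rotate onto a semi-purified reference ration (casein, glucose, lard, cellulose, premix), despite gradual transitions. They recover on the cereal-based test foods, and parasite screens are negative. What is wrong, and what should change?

The likeliest cause is osmotic diarrhea from the glucose. A large load of free sugar can outrun absorption and draw water into the gut, however gradual the transition.

Replace the glucose with pregelatinized corn starch, or cooked rice if purity is less important. If the ration must be starch-free, replace those calories with protein and some fat. Smaller, more frequent meals help meanwhile.

Not every high-glucose ration does this, so confirm by changing only the glucose in a few dogs, recording stool scores and dry matter. Stools should firm within a week. If not, check the casein for lactose and the premix for excess magnesium or sulfate salts, then try replacing some cellulose with 3 to 5% beet pulp.

Treat existing reference-period data cautiously, since diarrhea distorts digestibility and fermentation measurements. It can raise fecal pH, lower short-chain fatty acids and shift the microbiota, making the cereal foods look falsely beneficial. Report the diarrhea and compare those foods with one another.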